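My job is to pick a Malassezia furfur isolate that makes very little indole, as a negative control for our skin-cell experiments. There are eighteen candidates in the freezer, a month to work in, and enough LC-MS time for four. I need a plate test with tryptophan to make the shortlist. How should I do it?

I am selecting for an absence, and anything that holds production back will look like success. Cells given their raw material may still lack something else needed to process it. I remember that Erwinia in yeast paste repels fly larvae only when the agar underneath is nutritious, probably because the bacteria need feeding to make their cues.

On a poor plate, then, I could choose a perfectly good producer, which might later make indoles in our supposed negative control. Traditional Tween 80 agar carries exactly that risk at up to 0.5 mg/ml tryptophan. Browning depends on strain, carbon and inorganic sulfur as well as nitrogen, although missing sulfur is only a possible reason for its failure.

I will use peptone-free mDixon at 30 °C with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan. Pale candidates will get ten days on glucose, salts and lipid agar containing 0.5 g/l MgSO4. I will accept one only if it grows comparably, stays pale on both bases and is low in indoles by LC-MS.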